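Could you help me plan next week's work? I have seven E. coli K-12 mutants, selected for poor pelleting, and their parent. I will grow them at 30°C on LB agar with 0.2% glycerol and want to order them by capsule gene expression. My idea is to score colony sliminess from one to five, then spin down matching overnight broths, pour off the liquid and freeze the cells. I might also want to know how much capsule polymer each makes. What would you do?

Rank them by quantitative reverse-transcription PCR (RT-qPCR). Among K-12 mutants selected and grown this way, the slimiest on plates has the lowest capsule gene expression in broth, and less slimy ones can be several times higher at 24 hours. Sliminess probably reflects how much polymer is shed, though that explanation is unproven.

1. Grow all eight strains in LB with 0.2% glycerol at 30°C, matching your plates. Sample during exponential growth and at 24 hours, because strains can swap places.

2. Test pelleting before you pour anything off. Attached capsule keeps these cells suspended, especially at 24 hours. Spin 1 ml at 3,300 × g for 10 minutes and compare turbidity at mid-depth with the starting turbidity, with the parent alongside.

3. Harvest cultures that clear and pellet like the parent with at least that spin. For the others, keep the liquid, try a harder, longer spin, and verify that you recovered the cells. Even 15,000 × g for 30 minutes can leave some suspended.

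4. Extract RNA and measure the capsule gene wza and 16S rRNA. For each sample, subtract the 16S threshold cycle from the wza threshold cycle to get ΔCt. With both assays near full efficiency, expression relative to the parent is 2^(parent ΔCt − mutant ΔCt).

5. Measure polymer separately if you need it, since large transcript differences can accompany small polymer differences. Boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. Assay fucose, one of the polymer's sugars, against standards with sulfuric acid and cysteine at 400 nm. For shed polymer, spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. Avoid 0.45 µm filters, which retain the polymer.

Keep your scores as colony descriptions, and report one wza ranking for each sampling time.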